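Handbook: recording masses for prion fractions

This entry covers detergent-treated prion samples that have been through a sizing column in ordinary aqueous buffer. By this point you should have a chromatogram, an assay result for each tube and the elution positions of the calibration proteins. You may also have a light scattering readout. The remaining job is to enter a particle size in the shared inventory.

1. **Run velocity gradients on the load and peak before entering any size.** Large prions can emerge near BSA, apparently because they stick to the column until sample micelles free them. In sucrose, truly small oligomers stay near the top.
2. **Control the gradients.** Include monomer, size standards and a detergent-containing gradient. Match sample density to the uppermost layer, since particles concentrated at an interface can reaggregate.
3. **Inject a matched detergent blank.** Micelles can swamp light scattering, so a peak reproduced by the blank cannot supply a protein mass.
4. **Rerun with the solubilizing detergents in the eluent.** A move toward the void points to sticking.
5. **Note source, stage and standards.** Protease-resistant particles from late-disease brain mostly weigh hundreds of kilodaltons to megadaltons, whereas small oligomers can dominate early or freshly amplified material.
6. **Enter the sedimentation bound if results conflict.** Without checks, enter "size undetermined". Other labs have had mixed results, so confirm how your own sample behaves.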